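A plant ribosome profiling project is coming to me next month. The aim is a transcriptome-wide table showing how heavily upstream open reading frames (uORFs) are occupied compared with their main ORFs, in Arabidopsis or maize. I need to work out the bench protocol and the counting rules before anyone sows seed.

A ratio tolerates lost reads only if both sides lose the same proportion. What would I lose? Both plants yield 21–25 nt footprints, and my habitual 27–36 nt cut would throw those away. They can be disproportionately common in the opening 25 codons or so, and many uORFs are shorter than that. I therefore expect some underestimate, although it isn't established and could be trivial. Nor can I borrow a correction factor, since the short fraction, while usually small, depends on whose libraries one examines.

So I need two or three replicates spanning roughly 20–38 nt. I'll locate the two classes from their ends around stop codons, looking for periodic reads with matching 5′ ends and 3′ ends about 7–12 nt apart. Every ORF and both classes get the same frame filter, with starts and stops retained.

Then I'll compare raw-count ratios from all footprints against those from the 27–36 nt subset. A repeatable shift that affects our conclusions means reporting short, long and combined columns. Otherwise, one column labeled with its window will do. I'll order 20 and 38 nt markers today.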